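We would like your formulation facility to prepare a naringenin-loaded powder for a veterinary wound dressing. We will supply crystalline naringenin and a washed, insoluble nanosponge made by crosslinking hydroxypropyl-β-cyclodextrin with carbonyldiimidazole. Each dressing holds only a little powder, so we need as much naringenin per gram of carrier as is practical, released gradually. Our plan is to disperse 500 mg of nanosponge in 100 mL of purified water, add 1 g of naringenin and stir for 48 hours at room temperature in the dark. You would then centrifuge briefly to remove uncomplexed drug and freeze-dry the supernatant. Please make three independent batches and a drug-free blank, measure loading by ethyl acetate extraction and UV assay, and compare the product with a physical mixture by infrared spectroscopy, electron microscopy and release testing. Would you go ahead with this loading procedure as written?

The carrier is described as washed and insoluble, and that makes me wonder where it will be after the spin. Keeping the supernatant makes sense for ordinary hydroxypropyl-β-cyclodextrin, because the complex dissolves while excess drug stays solid. After crosslinking, I would expect the loaded particles to sediment along with the naringenin crystals, so we would discard most of the product.

Could enough stay suspended? A fine colloidal fraction might, but nothing here says the material is mostly that small, and washing has probably removed soluble cyclodextrin and some of the fines. Naringenin dissolves in water at only tens of micrograms per millilitre, so 100 mL would hold a few milligrams of the gram added. We would probably freeze-dry that free drug with a little fine carrier. Such a powder could even show impressive loading per gram, while amounting to very little material and releasing quickly.

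The planned checks would not necessarily expose this. Extraction and UV count free and bound drug alike, and drug dried from solution can differ from a physical mixture in its spectrum, appearance and release without being complexed. Three batches could simply reproduce the same error. Degradation worries me much less, given room temperature, darkness and no added base.

Keeping the pellet instead would not solve it, because with twice as much drug as carrier, most of the naringenin would probably still be crystals. A gentler spin is also unlikely to separate two solids whose particle sizes may overlap. I would rather avoid having undissolved drug present at all.

So I would not run this as written, and I am quite sure the separation is the weak point. I would dissolve the naringenin in ethanol, let the nanosponge soak up the solution, evaporate the solvent and vacuum dry the entire solid. A small series at roughly 10, 20 and 30 percent drug by weight should locate the practical limit, which I can't predict. Since excess drug could crystallize on drying, I would add powder X-ray diffraction to your comparison with the physical mixture. We would then make the three batches and the blank using the highest loading that shows no drug crystals and still releases gradually.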